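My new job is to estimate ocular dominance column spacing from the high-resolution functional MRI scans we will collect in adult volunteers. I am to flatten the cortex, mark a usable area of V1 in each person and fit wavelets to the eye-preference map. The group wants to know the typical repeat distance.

I need to know what this fit says when nothing repeats. In widefield imaging of young ferrets, uniform maps produce a credible spacing of about 0.9 mm. That figure will not transfer to MRI, but I am also fitting within drawn borders, so I should check.

I will put a constant into each volunteer's marked area, confirm that preprocessing preserves it, and fit it exactly like the data, pairing the results by person. I will hand over a repeat distance only if the real maps show recurring domains and differ from that baseline.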